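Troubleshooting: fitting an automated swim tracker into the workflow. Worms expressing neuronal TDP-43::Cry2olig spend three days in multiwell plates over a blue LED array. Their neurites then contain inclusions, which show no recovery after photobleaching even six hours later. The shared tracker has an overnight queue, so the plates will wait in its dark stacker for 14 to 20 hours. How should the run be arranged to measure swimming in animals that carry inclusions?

End illumination when the tracker is free, and finish recording within six hours. Inclusions that are immobile at six hours can dissolve at around twelve, with fluorescence eventually turning mainly nuclear, so queued plates would probably report on recovery. Brief photobleaching recordings miss such slow loss. Before allowing longer waits, count inclusions in separate wells after 0, 1, 6, 12, 16 and 24 dark hours, subtract age-matched unlit counts, and accept only delays that preserve nearly the starting excess. Twelve hours is approximate and laboratories report mixed results, so image siblings during each run.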